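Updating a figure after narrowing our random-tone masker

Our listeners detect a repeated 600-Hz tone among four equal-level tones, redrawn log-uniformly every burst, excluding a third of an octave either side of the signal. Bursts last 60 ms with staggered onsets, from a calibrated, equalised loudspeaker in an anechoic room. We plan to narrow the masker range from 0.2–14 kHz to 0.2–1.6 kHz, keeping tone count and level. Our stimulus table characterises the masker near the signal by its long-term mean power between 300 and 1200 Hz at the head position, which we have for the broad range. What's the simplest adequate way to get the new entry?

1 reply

This depends on whether the old figure can be rescaled, and your sampling rule gives the factor directly. With equal-level tones, mean power in a band is proportional to the expected number of tones falling inside it.

The broad range spans 6.13 octaves, or 5.46 after removing the two-thirds-octave gap. The narrow range spans 3 octaves, or 2.33 without the gap. Your 300 to 1200 Hz band lies wholly inside both and contains 1.33 available octaves. On average it therefore holds 0.98 of the four tones now and will hold 2.29 afterwards, a power ratio of 2.34.

The usual reason to distrust such a calculation is that the loudspeaker or room weights frequencies unevenly. Yours is equalised and anechoic, and in any case the distribution of frequencies within the band stays the same. Those tones simply occur more often, so any residual response ripple is already in your existing figure and cancels in the ratio.

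Crowding the tones will produce more beating, but the cross terms between independently drawn frequencies average to zero over the long term. Staggered onsets do not matter either, because the timing and duty cycle are unchanged. Gating at 60 ms spreads each tone over a few tens of hertz, which moves a little energy across the band edges, but both ranges extend well past those edges, so that spill scales by essentially the same factor.

Listeners may well find the new masker different in ways this number misses, since more tones will fall near the signal on each burst. That belongs in the interpretation of your thresholds, though, and does not affect an entry defined as long-term physical power.

Add 3.7 dB to the broad-range value, or multiply it by 2.34 if it is in linear power units, and label the entry as calculated from the sampling distribution. I am very confident that this is adequate for the table, and you do not need a new recording.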